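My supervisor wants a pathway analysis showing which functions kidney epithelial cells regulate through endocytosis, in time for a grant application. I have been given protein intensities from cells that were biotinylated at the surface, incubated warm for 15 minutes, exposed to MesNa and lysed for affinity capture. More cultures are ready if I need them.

First I need to measure uptake next to a labeled, stripped, never-warmed culture. Otherwise, uncleaved exterior biotin could make my pathways merely describe the plasma membrane. If that remainder is large enough to matter, I will repeat the experiment, blocking the stripped, quenched cells with free streptavidin while they are cold and intact, and rinsing it all away before lysis. Only proteins clearly above a matched cold control, subtracted for each peptide, will enter the analysis. Findings elsewhere are mixed, so I will check that my block silences the surface and preserves the interior signal.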